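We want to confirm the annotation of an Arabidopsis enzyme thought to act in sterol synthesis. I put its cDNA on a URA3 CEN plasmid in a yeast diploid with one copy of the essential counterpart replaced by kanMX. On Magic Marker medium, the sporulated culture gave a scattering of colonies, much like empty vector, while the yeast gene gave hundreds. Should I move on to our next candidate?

Those scattered colonies are background plus any rescued haploids, so weak rescue can resemble none while a strong control looks fine. Perhaps a third of working genes get overlooked, though evidence is sparse and labs differ. Check yours by dissection first.

Dissect twenty or more tetrads per plasmid onto YPD, aiming for fifteen Ura+ wild-type spores, and wait a week. Repeated G418-resistant, Ura+ survivors that fail on 5-FOA mean complementation, even in three-spore tetrads. Consistently small ones mean partial rescue. Record a negative only if there are none and both controls behave.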